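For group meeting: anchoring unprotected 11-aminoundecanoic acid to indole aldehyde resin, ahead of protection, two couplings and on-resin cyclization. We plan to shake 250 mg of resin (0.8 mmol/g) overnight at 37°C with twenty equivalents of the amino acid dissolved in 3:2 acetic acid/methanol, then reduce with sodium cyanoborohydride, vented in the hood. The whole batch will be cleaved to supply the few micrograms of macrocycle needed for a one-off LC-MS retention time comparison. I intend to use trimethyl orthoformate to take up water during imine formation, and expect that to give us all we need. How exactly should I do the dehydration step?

The resin carries 0.2 mmol of aldehyde, so imine formation releases at most 3.6 mg of water, and twenty equivalents of amino acid come to about 805 mg. The theoretical macrocycle yield is tens of milligrams, so even 0.1% overall would cover the need.

Could the orthoformate leave me with no product anyway? In warm acid it can convert amine into formamidine or formamide, but a small charge would leave most of the amine intact. It could also encourage methyl ester formation, giving resin that looks loaded but has a blocked carboxyl group. However, there is no strong acid catalyst, and acetic acid greatly outnumbers the amino acid, so I expect only partial loss. Using orthoformate as the bulk solvent might precipitate the amino acid, which a small charge also avoids. These losses would matter for a preparative run, but would have to be almost total to matter here.

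Could a side product pass for the macrocycle? Methylated or formylated linear chains have different masses. A doubly charged cyclic dimer could share its mass to charge ratio, but the isotope spacing would give it away. I am therefore fairly confident that the plan will supply enough identifiable material.

I would go ahead with trimethyl orthoformate directly in the loading mixture. Dissolve the amino acid in the minimum of 3:2 glacial acetic acid and dry methanol that gives a clear solution, add it to the swollen, drained resin, and add about 0.11 mL of orthoformate, which is five equivalents relative to aldehyde. Cap and shake overnight at 37°C. Then cool, open in the hood and, without draining or washing, add the cyanoborohydride and reduce vented as planned. No separate drying step is needed.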